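Whenever success takes several steps, evidence of an early one tends to promise too much, because it looks the same whether or not the rest follow.

Take stem cells being steered toward midbrain dopamine neurons. Withdraw the patterning drug purmorphamine early, and three standard markers remain widespread, yet few cells may carry a further midbrain marker, EN1. Nobody knows why longer exposure helps, and the first three counts give no hint that it does.

Or take gene repair. You insert a corrective sequence beside a fluorescent reporter that has its own promoter. Plenty of cells glow, but they may make almost none of the needed protein, possibly because that promoter suppresses the gene's own. Each readout is true, and each stops short of the goal.

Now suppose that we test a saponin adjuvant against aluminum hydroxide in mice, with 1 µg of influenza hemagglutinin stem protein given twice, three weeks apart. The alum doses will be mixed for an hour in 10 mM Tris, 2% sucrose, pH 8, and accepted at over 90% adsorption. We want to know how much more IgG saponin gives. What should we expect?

Again we are certifying a whole process by its beginning, where later failure is invisible. Adsorption corresponds to the three markers and the glow, and antibody to EN1 and the repaired protein. Expect this alum to pass inspection and underperform, tilting the comparison toward saponin.

You could not deduce the culprit from my examples, since their mechanisms differ from ours. It is the missing salt. On the limited evidence available, this antigen binds about equally with or without it, but immunizes much better with it, perhaps because salt lets the particles clump.

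So make the benchmark in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, and confirm binding and epitopes. Hold aluminum constant, compare candidate buffers at three antigen doses across a hundredfold range, and select on antibody. If you can afford just one alum arm, give it the salted Tris.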